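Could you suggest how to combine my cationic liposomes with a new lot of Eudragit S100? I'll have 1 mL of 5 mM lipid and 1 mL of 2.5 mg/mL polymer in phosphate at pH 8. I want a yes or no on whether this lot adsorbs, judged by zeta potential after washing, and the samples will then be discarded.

Solubility is the usual concern with S100, but it dissolves at your pH of 8. More interesting is that your particles change sign as they go in. Whenever that happens gradually, those already converted can attract those still arriving. This is probably why slowly fed S100 batches come out larger and less uniform, and similarly so across slow rates. Anyone wanting small particles should test an addition lasting only seconds before deciding that speed is irrelevant.

To mislead you, though, clustering would have to change your readout. You are asking only whether polymer binds, and zeta potential barely responds to addition rate, even when size does. Coated vesicles read negative whether single or clustered.

Ordinary dropwise addition is fine. Drip the liposomes into the polymer, stir at 1000 rpm for 30 minutes on ice, wash, and compare with uncoated vesicles in the same buffer. A switch from positive to negative is your yes.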